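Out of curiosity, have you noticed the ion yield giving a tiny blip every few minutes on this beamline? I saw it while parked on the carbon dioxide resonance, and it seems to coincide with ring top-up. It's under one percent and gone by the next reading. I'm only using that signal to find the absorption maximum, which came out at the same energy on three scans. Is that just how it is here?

That sounds like ordinary top-up behaviour. I can't speak for this particular beamline, but small blips like that are common at storage rings. Injection briefly disturbs the stored beam, so the flux through the slits changes for a moment and the ion yield follows it.

It doesn't matter for what you're doing. A change of under one percent in a single reading is too small and brief to mislead you about the carbon dioxide maximum, and getting the same energy on three scans is good confirmation. I'd use that energy and carry on. If a blip ever lands right at the top of the peak, just go by the overall shape instead of the highest point.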